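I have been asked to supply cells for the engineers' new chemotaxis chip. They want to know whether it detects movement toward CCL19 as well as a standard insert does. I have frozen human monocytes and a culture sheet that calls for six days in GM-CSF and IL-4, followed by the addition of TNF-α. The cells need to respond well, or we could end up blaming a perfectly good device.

I will wash out the IL-4 before any TNF-α goes in. Following the sheet could leave me with half the CCR7 or less, making the cells poor at following CCL19. Since just 1 ng/mL suppresses the receptor, I need three generous washes in plain RPMI. Then the cells get 48 hours in fresh RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α only. Support for this is narrow, so I will first compare one donor's cells with and without IL-4 in ordinary inserts.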